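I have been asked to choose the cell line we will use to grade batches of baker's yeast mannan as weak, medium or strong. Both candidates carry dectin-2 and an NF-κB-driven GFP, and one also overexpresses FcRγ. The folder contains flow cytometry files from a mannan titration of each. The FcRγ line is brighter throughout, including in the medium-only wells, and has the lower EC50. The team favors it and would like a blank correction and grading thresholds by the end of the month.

These readings arise whenever dectin-2 engages suitable glycans, whoever supplied them. Mammalian cells carry high-mannose structures, and extra FcRγ can turn weak recognition of those into GFP. My blank is therefore probably a stimulated culture. Subtracting its mean would leave its cell-to-cell spread intact, so I need two checks before setting thresholds.

First, I need to explain the baseline. I will compare parental, receptor-only, adaptor-only and double-expressing cells. Equally bright parental cells would rule out my explanation, although receptor dependence alone would not prove binding. For that question, I will grow cells in ordinary medium, 25 mM mannose or 25 mM galactose. Mannose occupies dectin-2 without clustering it, and galactose is the nonbinding control. Old GFP clears slowly, so I must allow about 48 hours, followed by a 16-hour mock stimulation and cytometry.

A mannose-specific drop would support glycan recognition, provided an unrelated response, such as dectin-1 signaling, is spared. Any remainder could be incomplete competition, lingering GFP or spontaneous signaling. I would write only "likely self-recognition", since evidence across lines is thin and the glycans could be on the same cell, on neighbors or in serum.

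Second, I need to know which line distinguishes doses better. A brighter line with a lower EC50 can transmit less information. For each, I will collect about 100,000 cells across ten doses from zero to saturation, bin the fluorescence and calculate I = H(dose) + H(GFP) − H(dose, GFP), where H = −Σp log₂p. Maximizing I over dose probabilities gives capacity. Sparse bins inflate it, so I will resample at several sizes N, regress capacity on 1/N and take the intercept. My bin count should lie where estimates plateau and shuffled labels give almost zero bits.

To explain any difference, I will compare signal power, the variance of per-dose means, with noise power, the mean of per-dose variances. Then I can set thresholds on the line that resolves doses better.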